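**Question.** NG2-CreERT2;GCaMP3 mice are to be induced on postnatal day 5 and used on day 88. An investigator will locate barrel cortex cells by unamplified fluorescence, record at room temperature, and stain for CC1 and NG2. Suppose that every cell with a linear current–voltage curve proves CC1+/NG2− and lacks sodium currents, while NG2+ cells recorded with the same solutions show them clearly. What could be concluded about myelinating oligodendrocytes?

**Model answer.** A failure to detect sodium currents for technical reasons is unlikely, because the NG2+ cells provide a positive control.

The weaker link is the step from a set of markers to a named population. Markers that distinguish two groups may also occur in a third, whose traits are then misassigned. Thus smooth muscle actin identifies activated fibroblasts in damaged mammalian hearts, but after zebrafish heart surgery it can appear in cells that lack a fibroblast label.

Here the profile excludes precursors but includes both premyelinating and myelinating oligodendrocytes. Treating it as proof of myelination would exaggerate the sample's maturity, and might place the loss of sodium currents too late in development.

Nothing firm follows about myelinating cells. In this line, native GCaMP3 fluorescence declines with maturation, by an unknown mechanism, so they probably escaped selection. The linear cells are most likely differentiating oligodendrocytes without myelin basic protein (MBP), despite the twelve-week interval, and should be reported as putatively premyelinating. To establish their stage, the investigator should fill them with biocytin and seek continuity with MBP-positive sheaths in confocal sections about 0.3 µm apart, accepting a negative only where neighbouring myelin stains at the same depth.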